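Treating two living samples alike today does not cancel what happened to them yesterday. Insulin-producing cells from rats, for example, divide when given glucocorticoid steroids soon after isolation, but can lose that response within a week in serum-free medium. The cause is unknown. Because they remain alive, a routine health check misses the change, and a negative result looks more general than it is.

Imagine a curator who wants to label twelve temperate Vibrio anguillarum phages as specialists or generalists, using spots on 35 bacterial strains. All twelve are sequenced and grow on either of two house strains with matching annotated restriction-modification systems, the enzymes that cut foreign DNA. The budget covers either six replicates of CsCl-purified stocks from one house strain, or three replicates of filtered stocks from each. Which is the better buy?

The first option samples a single history very precisely, and whatever that history leaves behind will recur in every replicate. Just as days in culture can hide a cell's responsiveness, the bacterium that produces a phage can hide its reach, so generalists could be catalogued as specialists. Here, though, there is no equivalent of simply starting early, since the more revealing host has to be found by trial.

The second option is better. Depending on its last host, a phage may inhibit a tenth of a panel or over two thirds, possibly because of chemical marks on its DNA. Identical genomes, CsCl purification and matching defence genes do not promise agreement. The curator should spot both stocks together at equal concentration, retest discordant pairs after purification to exclude soluble inhibitors, and list each range beside the strain that produced the stock.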